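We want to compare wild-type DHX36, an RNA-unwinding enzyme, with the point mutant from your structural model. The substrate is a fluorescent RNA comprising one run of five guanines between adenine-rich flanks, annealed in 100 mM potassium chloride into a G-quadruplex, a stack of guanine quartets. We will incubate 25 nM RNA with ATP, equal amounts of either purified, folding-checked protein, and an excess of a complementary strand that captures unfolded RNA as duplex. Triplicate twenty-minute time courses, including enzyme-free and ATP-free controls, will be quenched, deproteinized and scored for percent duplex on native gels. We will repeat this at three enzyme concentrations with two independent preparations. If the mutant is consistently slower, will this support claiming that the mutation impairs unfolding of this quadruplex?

With only one guanine run per strand, your quadruplex has to assemble from four separate RNA molecules. Five stacked quartets in 100 mM potassium are very stable, so spontaneous dissociation should be slight over twenty minutes, even after dilution to 25 nM. Your enzyme-free time course will measure whatever leakage there is.

Could released strands reassemble before they are captured? That requires four strands to meet, which is extremely slow at nanomolar concentrations. Duplex formation runs at roughly a million per molar per second, so a capture strand at, say, 250 nM would catch free RNA in about four seconds. Even tenfold slower capture would be short beside your time course, so duplex should track unfolding. The capture strand might also pair with the flanks of an intact quadruplex, but that complex would still contain four RNAs, migrate well apart from a simple duplex, and appear in your controls.

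The enzyme could in principle unwind the product and distort the rates. However, DHX36 strongly prefers quadruplexes, and any strand it freed from a duplex would be recaptured within seconds. That is unlikely to create a consistent gap between the proteins. Deproteinizing also prevents differences in protein binding from shifting the bands.

A poor mutant preparation could mimic a defect, too. Concentration errors of ten or twenty percent would shift rates by a similar amount, but they should not consistently produce a larger difference across two independent, folding-checked preparations and three enzyme concentrations. Your triplicates will show how the gap compares with the scatter. A real slowdown could arise from weaker binding or less effective use of ATP, and either would count as impaired unfolding, since your claim names no particular step.

Yes, a consistently slower mutant would support saying that the mutation impairs unfolding of this quadruplex under these conditions. I am confident in the design, and you can run it as described.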